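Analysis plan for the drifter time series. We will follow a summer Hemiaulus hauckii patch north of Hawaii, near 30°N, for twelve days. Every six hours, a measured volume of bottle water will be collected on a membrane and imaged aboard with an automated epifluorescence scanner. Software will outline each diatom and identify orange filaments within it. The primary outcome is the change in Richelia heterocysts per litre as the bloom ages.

For H. hauckii, scans will supply host abundance only. Its Richelia can fluoresce red and disappear against membranes, even when almost all hosts are occupied. At each sampling, we will count live, gently netted cells from many chains on glass, then crush them lightly. Under epifluorescence that passes red, we will identify trichomes by their terminal heterocysts, regardless of colour. Heterocysts per litre will equal hosts per litre multiplied by mean heterocysts per scored host, including confirmed negatives. Whether other optics reveal these symbionts is unknown, so we will check scans against crushed preparations.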